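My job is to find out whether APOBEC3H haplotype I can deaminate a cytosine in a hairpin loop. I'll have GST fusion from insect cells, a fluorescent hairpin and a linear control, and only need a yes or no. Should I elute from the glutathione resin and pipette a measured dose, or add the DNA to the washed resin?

A solution is easier to dose, but it costs an extra preparative step, in an experiment where "no" counts as an answer. Whenever preparation can disable the thing being tested, a negative may describe only how it was treated.

Elution is such a step for this construct, which reportedly can go from active on beads to undetectable off them. Nobody knows why. Both DNAs could come back untouched, and I'd be tempted to call the enzyme dead while learning nothing about loops. A silent eluate wouldn't justify that verdict.

So I'll use the resin, on the day of capture, since bound enzyme also fades at 4°C. Each tube gets 18 µL of freshly washed 50% slurry and 2 µL of 1 µM DNA, kept suspended for two hours at 37°C. I'll then take the supernatants through uracil DNA glycosylase, alkali and a denaturing gel, with E56A catalytic mutant beads as my negative control.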